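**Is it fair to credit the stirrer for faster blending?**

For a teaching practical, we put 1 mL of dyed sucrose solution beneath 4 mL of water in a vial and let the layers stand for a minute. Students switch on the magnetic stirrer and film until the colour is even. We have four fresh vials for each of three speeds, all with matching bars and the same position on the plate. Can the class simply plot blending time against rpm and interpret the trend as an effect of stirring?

**Best answer**

Both liquids are already in the vial, at rest, when the clock starts. That makes your straightforward reading appropriate, because every run begins with the same layers and the bar supplies the motion.

You would need more care if students were dripping dye into liquid that was already being stirred. At this volume, releasing a drop from a few centimetres up can shorten mixing severalfold, although the advantage may disappear at low rpm. Such a practical would need a grid of release heights and speeds. Yours involves no addition during the timed period, so that extra variable does not arise.

Have everyone time from switch-on to the same endpoint, using the same lighting and viewing region. Plot the individual times against rpm, then add the mean and standard deviation for each setting. Differences that clearly exceed the variation between vials can be attributed to stirrer speed, while close results should be left undecided. Ask the class to describe the curve they actually obtain, and to limit their conclusion to these liquids, this vial and the speeds tested.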